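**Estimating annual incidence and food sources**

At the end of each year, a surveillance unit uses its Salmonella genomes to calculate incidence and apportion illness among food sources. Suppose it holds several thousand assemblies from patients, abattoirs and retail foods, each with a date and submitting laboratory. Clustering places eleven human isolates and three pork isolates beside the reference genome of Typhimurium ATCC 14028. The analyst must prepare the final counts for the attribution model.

Most analysts would begin by deleting these fourteen records as control-strain contamination. That risks undercounting illness and hiding a food source, because descendants of 14028 circulate outside laboratories with core genomes that can match stocks exactly.

Classify each record on other evidence. Establish which controls its laboratories used and when. Inspect the assembly for engineered markers, which indicate laboratory origin, or newly acquired natural plasmids and prophages, which favour outside circulation. Expect most to show neither. Verify sources with submitters, giving weight to recovery where the strain is not used. Review patients' food, animal and laboratory exposures, and seek independent cultures where specimens remain.

Count symptomatic, culture-positive patients provisionally unless separate evidence indicates contamination. A laboratory-acquired infection contributes to incidence but should not be assigned to food. Flag unresolved records and run the model with and without them to show their influence. Do not attribute the patients to pork on similarity alone, since identical genomes arise in unrelated settings.

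Circulation is poorly supported for other control strains, so look for verified independent recoveries before generalising.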